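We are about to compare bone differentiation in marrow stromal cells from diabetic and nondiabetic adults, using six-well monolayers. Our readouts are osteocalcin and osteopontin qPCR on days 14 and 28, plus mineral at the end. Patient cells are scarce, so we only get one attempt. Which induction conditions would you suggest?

Most people would reach for 10 mM β-glycerophosphate, but its phosphate release varies with donor, culture age and feeding, and phosphate itself shifts your markers. Substitute 3 mM sodium phosphate, diluted 1:100 from a sterile 0.3 M stock (about 4:1 dibasic to monobasic, pH 7.4). At harvest, avoid phosphate buffers and assay acid extracts colorimetrically for calcium and phosphate. A molar ratio well below 1.63 flags probable precipitation that stains and infrared spectra can miss. Outcomes vary among labs, so first confirm steady phosphate in spent medium from spare cells.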